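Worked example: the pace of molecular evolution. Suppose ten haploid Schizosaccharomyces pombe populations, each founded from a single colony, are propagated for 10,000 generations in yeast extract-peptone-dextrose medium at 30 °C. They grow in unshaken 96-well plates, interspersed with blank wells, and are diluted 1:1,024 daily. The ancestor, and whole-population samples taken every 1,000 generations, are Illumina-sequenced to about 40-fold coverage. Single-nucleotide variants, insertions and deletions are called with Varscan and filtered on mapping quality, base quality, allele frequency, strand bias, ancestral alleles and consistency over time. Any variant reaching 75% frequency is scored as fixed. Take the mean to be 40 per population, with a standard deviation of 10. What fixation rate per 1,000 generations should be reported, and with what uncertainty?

Consider a cell's day in your plates: it is diluted, lags, divides, settles and waits in spent medium. Could that waiting upset the generation count? Regrowing 1,024-fold requires ten net doublings however they are timed. Even 10% mortality each day would add only about 0.15 doublings, so your denominator holds.

False calls would need to contribute several variants per population to rival your uncertainty. At 40-fold coverage, a variant needs about 30 supporting reads to score as fixed, which random errors essentially never supply. Systematic errors in repeats generally appear in the ancestor or behave inconsistently over time, so your filters should remove most. Contamination sufficient to take over a well would erase previously fixed variants, making it conspicuous. A few real variants above 75% may not finish sweeping, but over 10,000 generations they should be a small share.

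Report 4.0 fixations per population per 1,000 generations, with a between-population standard deviation of 1.0 and a standard error of 0.32 (n = 10). The 95% confidence interval is about 3.3 to 4.7, using t = 2.26. Describe this as the average over the experiment, with fixation defined as reaching 75% frequency.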